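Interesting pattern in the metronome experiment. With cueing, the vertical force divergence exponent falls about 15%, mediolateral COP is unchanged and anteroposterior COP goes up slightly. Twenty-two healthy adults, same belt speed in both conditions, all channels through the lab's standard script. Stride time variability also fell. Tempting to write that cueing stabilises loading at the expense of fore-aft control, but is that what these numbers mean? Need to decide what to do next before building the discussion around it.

Not yet. If the script uses one fitting window for all channels, the three exponents may describe different parts of their curves, so they don't establish a trade-off. I'd check these in order, using your existing data.

1. The rapid rise tends to last about 0.5 to 0.75 stride for vertical force, 1.5 to 2 for mediolateral COP and longer for anteroposterior, so one window can include vertical force's plateau yet miss much of the COP rise. Timings may differ in your setup, so plot each curve until it levels off. Refit between 10% and 90% of its rise, unless a slow tail dominates, and see whether the pattern survives.
2. Steadier timing can lower the exponent by itself, especially in vertical force with its steep loading edges. Rerun with each stride normalised to 100 points, alongside whole-series resampling. If the 15% disappears, timing is the likely explanation.
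3. The script may treat conditions unequally if cadence changed. Match stride counts, delay, dimension and fitting rule between conditions, and express exponents per stride.
4. Anteroposterior COP includes position on the belt, which can wander when both speed and cadence are imposed. Remove the slow drift and see whether the increase survives.
5. More repeatable strides start as closer neighbours, which can steepen the slope without poorer control. Overlay the divergence curves and compare their starting levels.

Do the overlay first, with the script's window marked, since it's quickest. Then calculate paired confidence intervals, allowing for three outcomes. A trade-off would be more convincing if people with the largest vertical falls also had the largest anteroposterior rises, ideally backed by trunk motion or perturbation data.

For now, I'd write that cueing reduced stride time variability and vertical force divergence, with little change in COP divergence over the window fitted.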